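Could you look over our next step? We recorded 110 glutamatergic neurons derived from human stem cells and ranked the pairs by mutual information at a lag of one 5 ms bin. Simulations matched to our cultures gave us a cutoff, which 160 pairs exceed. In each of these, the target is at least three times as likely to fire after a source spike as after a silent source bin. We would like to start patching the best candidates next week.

Go ahead with your ranking. Mutual information misleads when its upper tail contains anticorrelated pairs, which score well by predicting silence and are mostly unconnected. In that situation, you would separate pairs by the sign of their lagged correlation and drop the negative ones.

However, all 160 of your targets fire more often after their sources spike. Every sign is already positive at the scored lag, so that filter would remove nothing from your list. Keep your calibrated cutoff and patch from the top down, treating each pair as a candidate until confirmed.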